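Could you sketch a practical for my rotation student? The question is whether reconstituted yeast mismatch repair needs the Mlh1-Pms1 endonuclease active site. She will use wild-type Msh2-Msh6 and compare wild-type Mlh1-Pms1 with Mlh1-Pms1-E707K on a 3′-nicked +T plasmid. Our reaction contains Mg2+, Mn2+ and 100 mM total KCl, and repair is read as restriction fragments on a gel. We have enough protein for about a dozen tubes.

Your usual buffer will do. A second KCl concentration matters when you are about to declare a mutant proficient, because Msh2-Msh6-S1036P looks normal at 100 mM and shows its defect at 140 mM. Your student's only mutant is an endonuclease active-site mutant, whose repair defect is already evident at 100 mM. She can answer her question there.

1. Prepare one master mix containing the plasmid, wild-type Msh2-Msh6 and all the other components except Mlh1-Pms1. This keeps pipetting differences from being mistaken for an effect of the mutation.
2. Divide it among three reactions. Add wild-type Mlh1-Pms1 to the first, an equal concentration of E707K to the second, and storage buffer alone to the third.
3. Keep the added volumes and their salt the same, so that every tube finishes at 100 mM total KCl.
4. Incubate the tubes together for your normal time. Stop them, recover the DNA, carry out the diagnostic digest, and run the samples on one gel.
5. Calculate the repaired fraction in each lane as the signal in the product bands divided by the signal in product plus unrepaired bands. Subtract the value for the tube without Mlh1-Pms1.
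6. Repeat the set on two more days. That uses nine tubes and leaves a few spare for mistakes.

She should see clear product with wild-type Mlh1-Pms1 and much weaker bands with E707K. Have her judge any faint E707K product against the background lane, since the comparison of interest is how much repair each enzyme adds. If the wild-type lane is also weak, she should fix the reaction before interpreting the mutant.

If wild type repairs well and E707K stays near background, she should conclude that efficient repair in this system requires the endonuclease active site, and write it up from that one buffer.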